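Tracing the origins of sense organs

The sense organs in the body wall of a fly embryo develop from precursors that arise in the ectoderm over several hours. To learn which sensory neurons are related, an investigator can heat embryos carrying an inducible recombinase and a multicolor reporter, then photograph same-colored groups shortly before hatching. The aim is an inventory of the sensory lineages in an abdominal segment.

Earlier induction does not necessarily give broader coverage. In the nerve cord, heat-induced Flybow switching seems to take place in delaminated neuroblasts, commonly after one division. Early heating consequently underrepresents late lineages, and many clones lack their eldest cells. Separate cohorts are therefore heated at stages 5–8 and stage 11. Whether sensory precursors behave similarly must be tested. Heat one cohort as the first precursors emerge and another as the last do, tabulate clone types for each, and retime for scarce types. Verify completeness against dye-labeled lineages.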